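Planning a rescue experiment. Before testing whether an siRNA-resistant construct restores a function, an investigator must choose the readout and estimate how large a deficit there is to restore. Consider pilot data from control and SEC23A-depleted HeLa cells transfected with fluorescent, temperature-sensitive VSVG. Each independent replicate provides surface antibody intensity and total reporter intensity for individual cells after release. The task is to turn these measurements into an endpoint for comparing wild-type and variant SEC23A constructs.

These data come from cells that take up very different amounts of plasmid and therefore place very different demands on ER export. Most make modest amounts of cargo, which SEC23B can probably handle alone. The shortage of SEC23A shows mainly under heavy load. Plan for about 10% inhibition at low-to-medium expression and about 30% at high expression, checking these thinly supported figures against the pilot. An endpoint that pools cells or excludes bright ones leaves so little deficit that an inactive construct could pass for a rescue.

Build the endpoint around high expressers as follows.

1. Retain every healthy, cargo-positive cell, including the brightest and those lacking surface signal. Avoid detector saturation and titrate the antibody. Do not cut off cells where surface signal levels out, since export may be limiting there.
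2. Subtract background and divide surface by total fluorescence for each cell.
3. Fix low, medium and high classes before comparing conditions. The top fifth of control expression is a reasonable starting definition of high. Use the same boundaries throughout a replicate, aiming for at least 50 to 100 cells per class and condition.
4. Compute R = knockdown median / control median for each class and replicate. Inhibition is 100 × (1 − R).
5. Report all classes, with high as the prespecified endpoint. Across replicates, test log R against zero, and test log R(high) − log R(low) for load dependence.
6. Plot transport against expression, move the cutoff, and confirm similar expression between conditions within classes. Image more fields if bright cells are scarce. Depleting both paralogs provides a positive control.

Score each construct by how far it returns R(high) toward 1, and plan replicate numbers from the variability of log R(high). Success demonstrates restored capacity for abundant reporter, while effects on endogenous cargo need their own test.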